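Boil streptavidin-agarose beads at the end of a binding assay, and everything on them comes off together. That includes the growth factor FGF1 held by your captured receptor, and also FGF1 stuck to the beads, for reasons still unknown. A defective receptor can therefore look quite respectable. Whenever the support contributes to both sides of a comparison, it shrinks the apparent difference.

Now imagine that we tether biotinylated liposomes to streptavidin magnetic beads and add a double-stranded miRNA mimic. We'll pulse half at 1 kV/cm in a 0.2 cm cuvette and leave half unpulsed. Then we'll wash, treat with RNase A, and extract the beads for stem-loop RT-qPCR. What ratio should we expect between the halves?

We have a scarce molecule and plenty of surface, where small attractions can add up. Our mimic takes the place of FGF1, and our unpulsed half is the defective receptor. If loading gives one unit and sticking gives ten, we get eleven over ten, and wrongly announce that the pulse did nothing. So I suspect a ratio near one. That happens with extracellular vesicles on antibody beads, even after RNase, but liposomes need their own check.

With FGF1, you can often switch ligands. We want this cargo, so we'll borrow the vesicle remedy and block first. Give the beads 25 µg/mL poly(A) RNA for five minutes, and then add mimic. Liposome-free beads will show whether mimic sticks, and successful blocking should reduce the unpulsed signal. After that, compare 0, 1 and 3 kV/cm. Vesicles load best at the highest, so include 600 V.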